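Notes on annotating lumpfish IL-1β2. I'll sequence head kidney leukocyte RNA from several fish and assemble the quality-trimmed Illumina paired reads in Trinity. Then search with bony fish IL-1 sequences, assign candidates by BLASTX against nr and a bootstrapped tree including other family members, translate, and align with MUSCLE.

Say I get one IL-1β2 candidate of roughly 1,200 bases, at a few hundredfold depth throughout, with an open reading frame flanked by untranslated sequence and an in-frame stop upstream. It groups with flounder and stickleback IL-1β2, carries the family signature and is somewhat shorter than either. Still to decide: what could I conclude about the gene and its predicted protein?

The shorter length is the feature I'd examine first, since a false stop or a missing segment could produce it. At a few hundredfold depth, though, a false stop or frameshift would need most reads to share the same mistake, which is very unlikely with trimmed Illumina data. A misjoin would usually leave a coverage dip or discordant pairs, and your coverage holds throughout. The upstream in-frame stop and untranslated sequence on both sides also argue against a contig that simply ran out before the coding region ended. Modest length differences are ordinary among fish IL-1 proteins, particularly in the poorly conserved N-terminal region. Your alignment will show where the difference lies, and a clean exon-sized gap would suggest a real splice variant.

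The other question is identity, because IL-1 family members diverge quickly and database names are inconsistent. That would matter if you relied on the best BLASTX hit or the family signature alone. Your tree includes the other family members, however, so a well-supported grouping with flounder and stickleback IL-1β2 is the appropriate evidence for orthology, even if that clade is later renamed.

You could conclude that lumpfish has an IL-1β2 orthologue, that it is transcribed in head kidney leukocytes, and that you have recovered a transcript with a complete coding sequence. Its predicted protein carries the IL-1 family signature and is very probably truly shorter than the two comparators. I'd annotate it that way, giving the length and the positions of the alignment gaps, and I wouldn't hold it up for resequencing. One assembled candidate doesn't establish a single genomic copy or the exact transcript ends, and processing, secretion and activity remain predictions, but none of those limits weakens the annotation.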